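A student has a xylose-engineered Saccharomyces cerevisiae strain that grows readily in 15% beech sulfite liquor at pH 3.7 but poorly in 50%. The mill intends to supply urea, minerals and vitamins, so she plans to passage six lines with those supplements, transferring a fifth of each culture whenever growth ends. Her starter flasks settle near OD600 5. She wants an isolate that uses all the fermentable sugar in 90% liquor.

Question 1. What might her plan fail to select for?

It may miss xylose use. The yeast takes hexoses first, acetate next and xylose last. If poorly nourished cultures stall partway, the winners are probably cells that survive and start quickly. She should measure xylose at the plateau to see whether this applies.

Question 2. If xylose remains, how should she run the lines?

She should give about four lines 10 g/L yeast extract, so they grow densely and reach the xylose, and leave two on minerals. Each passage should begin at OD600 0.1 or less, since her planned inoculum of 1 can withstand inhibitors without adapting. She should confirm xylose depletion at transfer and strengthen the liquor when lag and final density stop improving.

Question 3. Will the resulting yeast work without extract?

Some isolates can finish xylose on urea and minerals, while others may hardly grow. She must therefore screen every line's isolates in concentrated mill medium, ranking residual xylose and biomass above lag. Evidence for this approach is narrow, and her mineral lines provide the check.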